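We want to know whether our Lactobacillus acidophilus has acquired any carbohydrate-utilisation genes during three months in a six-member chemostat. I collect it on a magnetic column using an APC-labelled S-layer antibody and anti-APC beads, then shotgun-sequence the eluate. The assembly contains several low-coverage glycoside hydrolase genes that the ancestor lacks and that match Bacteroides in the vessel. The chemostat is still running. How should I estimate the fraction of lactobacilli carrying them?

Most people would divide each gene's coverage by the chromosome's coverage. That assumes all the DNA came from lactobacilli, but other species can adhere to them and reach the eluate despite a specific antibody and thorough washing. Attached Bacteroides could explain your entire signal.

Prepare a fresh sample first. Bind antibody and beads, wash, and remove the supernatant completely, as any serum will inhibit the next step. Digest half in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, keeping the rest in buffer. Run each half through a column, wash three times and elute off the magnet. Digestion can detach neighbours without costing fluorescence or capture, but few reagents have been tried, so confirm recovery by cytometry.

Sequence both eluates and map against all six genomes. If the candidate genes decline alongside Bacteroides housekeeping genes, carry-over is the likely source. If they persist, verify them in restreaked L. acidophilus colonies and look for reads joining them to its chromosome. Only then use coverage to estimate their frequency.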